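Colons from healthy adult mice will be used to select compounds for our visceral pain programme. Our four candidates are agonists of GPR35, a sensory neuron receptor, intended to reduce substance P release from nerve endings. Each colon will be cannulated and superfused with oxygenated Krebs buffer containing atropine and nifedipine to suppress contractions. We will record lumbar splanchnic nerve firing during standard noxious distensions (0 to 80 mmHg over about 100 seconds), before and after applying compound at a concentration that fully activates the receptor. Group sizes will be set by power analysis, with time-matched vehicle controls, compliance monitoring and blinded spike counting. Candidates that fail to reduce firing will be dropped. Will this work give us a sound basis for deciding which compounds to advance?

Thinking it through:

An excised colon loses responsiveness over time, and repeated distension can alter its compliance. Either could mimic inhibition, but time-matched vehicle controls and compliance monitoring address both. Nifedipine could in principle reduce peptide release, although it blocks L-type calcium channels and sensory terminals rely largely on other types. GPR35 might desensitise during full activation, but nothing given suggests that this would erase an acute response.

The larger question is how much of the recorded firing depends on substance P. Stretch opens mechanically gated channels in the endings and generates spikes directly, without requiring peptide release. Substance P acts as an amplifier, accumulating when endings are strongly stimulated and increasing excitability through neurokinin receptors. A noxious distension lasting 100 seconds may release some, but peptidases and superfusion continually remove it. Healthy tissue also lacks the sustained inflammatory drive that promotes release in many painful conditions, and suppressing contractions removes one indirect route from substance P to firing.

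A compound acting as intended can remove only the peptide-dependent share of the response. For illustration, if that share were 10% and the compound halved it, firing would fall by just 5%. If sensitisation raised the share to 50%, the same action would give a 25% fall. Full receptor activation cannot enlarge the share, and a study powered for a substantial reduction would miss the smaller one. GPR35 might also lower excitability directly, but that is not assured. The screen could therefore discard a useful compound while favouring one that nonspecifically blocks conduction.

As it stands, the work is not a sound basis for dropping candidates. False negatives are a likely enough risk to change the design, although the peptide contribution in this preparation remains uncertain. Selection should rest on preventing the heightened distension response produced by a stimulus that releases endogenous substance P, such as a TRPA1 agonist. An NK1 receptor antagonist should first confirm that this increase depends on the peptide, so that a candidate's failure is interpretable.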